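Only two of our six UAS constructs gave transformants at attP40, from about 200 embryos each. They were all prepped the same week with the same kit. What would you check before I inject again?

I'd first count fertile G0 adults per construct. With fewer than about 30, a blank can easily be chance, so inject 300 to 400 embryos if survival was normal. Otherwise, check these in order:

1. Check each prep on a gel and by fluorometer, since quality varies even within a kit. Re-prep doubtful ones endotoxin-free, use 200 to 400 ng/µL, and spin hard before loading.
2. Sequence the whole plasmids to confirm attB and mini-white are intact.
3. Compare insert sizes, as large plasmids integrate less often and need more embryos.
4. Look for construct-specific larval or pupal death, which suggests leaky, toxic expression. Halve the DNA for those, but for untagged Wnts, where dilution may not help, use a gypsy-insulated vector. Their toxicity varies between labs, so check survival against a harmless control.

Inject a successful construct alongside to test your needles and integrase stock. If that works and the others fail again, try another site, such as attP2.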